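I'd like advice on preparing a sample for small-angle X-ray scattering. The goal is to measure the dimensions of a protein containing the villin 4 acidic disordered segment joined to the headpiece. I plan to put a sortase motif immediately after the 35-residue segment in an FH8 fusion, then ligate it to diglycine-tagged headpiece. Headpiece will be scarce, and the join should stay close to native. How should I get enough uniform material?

Insert one glycine between the acidic end and the motif. The direct junction ligates slowly despite being disordered, which can cost you product, and leftover fragments would distort your scattering measurements. The one-glycine fusion ligates to diglycine-tagged headpiece without needing excess headpiece. Its conversion of over 90% in four hours applies to 200-fold triglycine, so pilot your actual protein ratio and estimate conversion by SDS-PAGE at 30 minutes and four hours. Size the preparation from that yield, then purify the joined protein away from enzyme and unreacted pieces before collecting data.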